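Stripe assays reveal whether neurons respond to a guidance protein painted on a coverslip. A coating that repels one population can leave another evenly scattered, although those cells gather on stripes made with five times as much. The weaker coating probably signals too feebly to stop them.

Yeast geneticists detect restored wall chitin with a dye that inhibits growth. Partial restoration can go unseen on rich medium yet show on buffered synthetic medium, possibly because cells make more chitin there. Both tests can report a modest capacity as none.

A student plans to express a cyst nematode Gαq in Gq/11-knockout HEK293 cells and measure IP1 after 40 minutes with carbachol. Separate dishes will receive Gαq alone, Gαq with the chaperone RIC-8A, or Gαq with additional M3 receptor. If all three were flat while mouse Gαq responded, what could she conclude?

She could conclude only that those conditions gave no detectable signal. Like the repelled neurons, her mouse control shows that the test suits a ready responder. The nematode protein may lie below threshold in all three dishes, so calling it inactive would be premature.

As with the yeast, the conditions need changing. A nematode Gαq can be silent with either addition and active with both, perhaps because folding and coupling are separate obstacles. Reports conflict, so this needs checking. From the start she should include a fourth 10 cm dish with 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3, made up to 8 µg with vector, and look for a dose-dependent rise above a matching dish without Gαq.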